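A fly biologist would naturally assume that gut cells left dark by the standard Notch reporter have no Notch signalling. But that reporter suits strongly signalling cells. The neighbouring stem cells signal weakly, and a different reporter reveals them.

Likewise, an antibody that identifies a receptor variant on donors' natural killer cells may scarcely stain engineered cells with the identical variant, probably because they carry less receptor. Both tests, being fitted to strong responders, turn "less" into "none".

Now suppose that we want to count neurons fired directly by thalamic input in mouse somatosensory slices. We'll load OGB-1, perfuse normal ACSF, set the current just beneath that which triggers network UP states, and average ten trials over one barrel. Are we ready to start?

Once again, the setting comes from one responder, and may leave another at background. The network sets our current, so direct targets could stay dark like those stem cells, and we would undercount. In auditory slices, modest evidence says that UP states often start before short-latency spiking as current rises. For somatosensory cortex, that's only a suspicion.

So first patch some cells and run an intensity series. If reliable, pulse-locked spikes appear well below the burst threshold, our plan may suffice. Otherwise, a better reporter won't help, because the cells aren't firing. Take a current that reliably evokes UP states, and try high-divalent ACSF: 4 mM calcium, 4.2 mM magnesium, no phosphate or sulfate. The bursts should vanish with the early field potential preserved. Confirm both, then count in that solution.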